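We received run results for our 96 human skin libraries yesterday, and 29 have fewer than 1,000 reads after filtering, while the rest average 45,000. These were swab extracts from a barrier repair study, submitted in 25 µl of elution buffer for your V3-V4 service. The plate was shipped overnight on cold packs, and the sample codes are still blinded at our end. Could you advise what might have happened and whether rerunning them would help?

The likeliest cause is too little bacterial DNA, which is common in skin swabs. Resequencing helps only if those 29 libraries amplified properly. Overnight cold shipping is unlikely to be responsible.

Please send us the affected well positions, keeping the codes blinded, so we can compare library yields, raw reads and blanks.

- Weak libraries suggest low input or inhibition. We would run 16S qPCR neat and at 1:10, then repeat PCR with more template if scarce, or diluted template if inhibited.
- Good libraries with few raw reads need repooling and resequencing.
- Heavy filtering losses suggest primer dimers or human amplicons, needing cleanup or fresh preparation.
- Clustered wells suggest evaporation or pipetting failure, so send backup aliquots.

Samples matching the blanks rarely recover. Keep them recorded, since low biomass could reflect treatment. If you used tape stripping, about 15 strips can remove the layers holding detectable bacteria. This may not hold everywhere, so ask your code holder to check independently whether failures cluster in freshly stripped skin.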